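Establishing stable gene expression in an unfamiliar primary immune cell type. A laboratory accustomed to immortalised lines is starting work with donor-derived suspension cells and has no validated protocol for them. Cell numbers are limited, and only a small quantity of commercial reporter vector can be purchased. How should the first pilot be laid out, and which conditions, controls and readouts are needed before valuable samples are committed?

Use the first pilot to test cell activation, delivery method and vector dose on expendable cells from one healthy donor. Buy one concentrated lot of VSV-G GFP lentivirus with an EF1α or similar promoter, and aliquot it at first thaw.

Seed 20,000 to 50,000 cells in 100 µL per well of a 96-well plate. Compare resting cells with cells stimulated appropriately for 24 to 48 hours, at MOIs of 2 and 20, using either simple addition or RetroNectin with a spin (800 × g, 60 minutes, 32°C). These eight conditions in duplicate at 25,000 cells need 4.4 million transducing units. Replace the medium next morning.

Include vector-free cells for each stimulation and handling condition, and HEK293T cells to verify the vector. Add a high-dose well with a reverse transcriptase inhibitor to reveal carried-over GFP.

Measure GFP, viability, live cell counts and identity markers by flow cytometry on day 3 or 4, and again at days 10 to 14 for stability. Choose the lowest dose giving enough healthy positive cells, then confirm function and copy number in two or three further donors before committing valuable samples.

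If only HEK293T cells transduce, change approach before buying more of the same vector. BaEV envelopes often help NK and B cells, while Vpx helps myeloid cells. Integrated vector without expression calls for another promoter.

If transduction works but takes too much vector, try 24 hours in medium thickened to about 3 centipoise with methylcellulose, alongside plain medium. This helps BaEV vectors on NK cells, but is less certain in other cells and unlikely to overcome a missing entry receptor.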